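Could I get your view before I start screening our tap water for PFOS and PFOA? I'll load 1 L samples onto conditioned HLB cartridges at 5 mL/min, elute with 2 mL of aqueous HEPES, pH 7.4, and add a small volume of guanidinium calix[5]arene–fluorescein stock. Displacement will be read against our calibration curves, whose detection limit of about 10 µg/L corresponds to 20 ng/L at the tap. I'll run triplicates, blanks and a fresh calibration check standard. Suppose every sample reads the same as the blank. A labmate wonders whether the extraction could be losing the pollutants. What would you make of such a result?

Your 20 ng/L limit assumes that everything in the litre ends up in the 2 mL eluate, a 500-fold concentration, so your labmate is asking about the right step. Loading should be fine, because HLB retains PFOS and PFOA reasonably well from water through their hydrophobic fluorinated tails.

The difficulty is getting them off. Standard HLB extraction relies on an organic eluent, usually methanol, to break that interaction. Aqueous HEPES is, to the sorbent, much like the tap water you have just loaded. Both compounds are already anions, so pH 7.4 does nothing to release them. If they stay bound through a litre of water, another 2 mL will remove very little. At a rough, generous recovery of 1%, your real detection limit would be 2 µg/L at the tap, and it could well be worse. Your blanks and calibration check would still look perfect, since neither tests recovery from the cartridge.

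Co-extracted organic matter could also disturb the fluorescence, but it is unlikely to cancel a real signal exactly in every sample, and matters mainly once elution works.

I would therefore treat blank-like readings as uninformative. You would probably get them even from substantially contaminated water, with the pollutants still on the cartridge. Elute with several millilitres of methanol, evaporate it, and redissolve in 2 mL of HEPES, using polypropylene and avoiding PTFE. Then take tap water spiked with each compound, at perhaps 50 and 200 ng/L, through the whole procedure alongside a procedural blank. Only with good recovery would a negative mean less than about 20 ng/L, and lower levels would need LC-MS/MS.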